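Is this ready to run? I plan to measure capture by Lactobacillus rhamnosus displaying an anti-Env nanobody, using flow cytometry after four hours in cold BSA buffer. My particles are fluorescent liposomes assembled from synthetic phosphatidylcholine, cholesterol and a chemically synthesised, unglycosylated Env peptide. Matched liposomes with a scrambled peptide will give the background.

Best answer: Ask of any dummy reagent whether it brings an activity that would mask your effect. One conditional mouse allele, for instance, disables its gene before deletion is triggered, making the deletion look harmless.

In your field, cell-derived Env-deleted particles can cling to lactobacilli more than Env-bearing ones and exaggerate background. Their producer-cell glycoproteins probably bind bacterial lectins, and 50 mM methyl-α-D-mannopyranoside suppresses the sticking.

That route requires sugars on the particle. Your liposomes have no producer cell and contain no carbohydrate, so there is no such binding to compete away. Go ahead in plain BSA buffer, give equal liposome doses, wash and fix the tubes alike, and subtract the scrambled-peptide signal as planned.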